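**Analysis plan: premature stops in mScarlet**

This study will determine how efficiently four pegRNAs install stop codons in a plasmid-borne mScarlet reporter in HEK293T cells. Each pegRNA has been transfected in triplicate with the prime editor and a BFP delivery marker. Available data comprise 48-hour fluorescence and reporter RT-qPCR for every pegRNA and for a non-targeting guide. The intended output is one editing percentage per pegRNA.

Equating lost fluorescence with editing would probably inflate these percentages, since nickase targeting alone can suppress reporter protein while transcripts stay level. The non-targeting guide never recruits the editor to mScarlet and misses this effect.

We will therefore repeat the transfections, also pairing each pegRNA with reverse-transcriptase-free Cas9 H840A. Each background will be reported as 1 − K/N, where K and N are the BFP-normalized nickase and non-targeting signals. Efficiency will come from amplicon sequencing of DNA harvested in parallel, defined as the proportion of aligned reads bearing exactly the designed edit.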